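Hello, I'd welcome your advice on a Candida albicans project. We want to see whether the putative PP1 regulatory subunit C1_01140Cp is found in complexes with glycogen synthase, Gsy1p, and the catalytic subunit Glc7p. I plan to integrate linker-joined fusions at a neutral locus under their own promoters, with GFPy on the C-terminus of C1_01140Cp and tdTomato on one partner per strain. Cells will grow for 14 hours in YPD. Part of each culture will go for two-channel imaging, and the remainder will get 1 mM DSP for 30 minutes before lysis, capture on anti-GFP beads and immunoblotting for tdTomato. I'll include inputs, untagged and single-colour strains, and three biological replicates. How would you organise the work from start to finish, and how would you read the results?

Let's start with what separates our tagged cells from normal ones. Bulky tags could impair function, but we have linkers, native promoters and the untouched native alleles. To mislead us badly, a fusion would have to misfold, mislocalise or interfere with the normal protein. That is possible but not the likeliest outcome, and competition from untagged copies should mainly weaken our signal.

Next, does background cancel in the pull-down? Our tdTomato-only strain measures sticking to beads and antibody cross-reaction, provided it gets identical DSP treatment and has similar input. It misses crosslinking to GFP itself, which should be small at native expression. A free-GFP strain would settle a marginal band.

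So we can proceed. We first build fusions compatible with Candida's CUG coding, verify integration and full-length products, and compare growth and iodine staining for glycogen with the parent. At 14 hours we split each culture, imaging one part with untagged and single-colour cells to set autofluorescence and bleed-through. We wash the remainder into PBS, since YPD amines consume DSP, then crosslink, quench with Tris, and lyse and capture without reductant. Finally, we elute with reductant to cleave DSP and blot inputs and eluates for both tags.

We'd read reproducible partner enrichment over the tdTomato-only control as association with C1_01140Cp, supported by any colocalisation. That answers our question, although it does not prove direct contact or that all three occupy one complex. A negative blot is weaker evidence, even with good bait recovery.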